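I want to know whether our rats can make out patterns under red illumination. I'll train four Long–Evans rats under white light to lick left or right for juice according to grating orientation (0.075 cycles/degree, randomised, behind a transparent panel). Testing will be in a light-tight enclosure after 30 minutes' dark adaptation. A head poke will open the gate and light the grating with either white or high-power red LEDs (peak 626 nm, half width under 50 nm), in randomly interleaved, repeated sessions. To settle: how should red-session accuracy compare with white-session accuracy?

Rats lack a long-wavelength cone, which might suggest that they will be guessing under red light. Their rod and green cone pigments peak near 500 and 510 nm, but absorption tails off gradually. At 626 nm, sensitivity is very roughly a hundredth to a thousandth of its peak, and the shorter-wavelength side of the LED band is absorbed better still.

That loss would matter if the light were dim or the pattern near the acuity limit. Here, high-power LEDs and 30 minutes of dark adaptation should leave the grating well above threshold. At 0.075 cycles/degree, it is also over ten times coarser than the pigmented rat's limit of roughly 1 cycle/degree, so even dim rod vision should resolve it. Orientation is the same cue under either light, so training should transfer readily.

Red-session accuracy should be well above the 50% chance level and about the same as white-session accuracy, with at most a small drop.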